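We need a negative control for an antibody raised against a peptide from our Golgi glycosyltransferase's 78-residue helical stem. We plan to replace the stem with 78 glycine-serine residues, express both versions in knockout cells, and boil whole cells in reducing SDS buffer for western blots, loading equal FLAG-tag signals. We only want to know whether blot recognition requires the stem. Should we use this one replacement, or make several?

Your edit takes away a structure as well as a sequence, and such double losses often lead people to overrate the one they intended. In an activity assay I would be concerned. A flexible linker matching a helix's residue count can be too long, so you would include one about half that size and trust the best performer.

To mislead you, though, the altered geometry must affect your readout. Your construct may well fold badly, linger in the endoplasmic reticulum or lose activity. But you collect every compartment, denature the protein and equalize loading by an independent tag. None of those defects could explain an antibody band disappearing while the FLAG band remains.

Use the single 78-residue replacement, and run it beside wild type as you proposed.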